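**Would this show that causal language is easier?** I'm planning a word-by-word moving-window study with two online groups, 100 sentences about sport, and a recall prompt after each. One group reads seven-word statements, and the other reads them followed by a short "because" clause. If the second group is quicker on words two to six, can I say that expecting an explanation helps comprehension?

**Top answer.** Your manipulation changes quantity along with meaning. Give people visibly more to get through and they may alter their speed from the first move, whatever the extra content is.

Your "because" clause supplies both the explanation and a longer line of dashes. A speed-up due to length would thus pass for easier comprehension.

Expect such a speed-up without any causal content: adding material can shorten times on earlier, untouched words by 20–25%, and testing recall doesn't prevent it. Rationing time from the mask is a possible reason, so far unverified.

So that result wouldn't establish your claim. Give the comparison group a noncausal continuation, such as an "and" clause, with the same word count and similar character count. Randomise the groups, probe only the original statement in both, and compare words two to six between those versions.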